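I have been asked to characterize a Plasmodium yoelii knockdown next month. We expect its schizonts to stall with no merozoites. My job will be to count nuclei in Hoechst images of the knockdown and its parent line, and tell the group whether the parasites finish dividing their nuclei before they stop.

What will I really be counting? Hoechst shows me DNA, and Plasmodium separates its chromosomes inside an intact envelope, so two spots need not be two nuclei.

I know this matters in the arrested P. berghei pbsip2 conditional knockout. There, more than a third of schizonts can exceed ten foci, though just a few percent exceed ten nuclei on Giemsa smears. Ours is another species, so I take that as a reason to check. With Hoechst alone, I might call a severe defect mild.

I therefore need smears from the same cultures, including one at the hour I stain with Hoechst. I will code the samples, use identical bins for both stains, and compare knockdown with parent within each. Segmented parent schizonts should give matching counts, and I will fix my scoring if they do not.

Extra foci confined to stalled cells would probably mean chromosome sets sharing a nucleus, but Giemsa could also be blurring close neighbors together. The group's question turns on that difference. I will tabulate foci and Giemsa nuclei separately, and book electron microscopy to see the envelopes before I answer.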